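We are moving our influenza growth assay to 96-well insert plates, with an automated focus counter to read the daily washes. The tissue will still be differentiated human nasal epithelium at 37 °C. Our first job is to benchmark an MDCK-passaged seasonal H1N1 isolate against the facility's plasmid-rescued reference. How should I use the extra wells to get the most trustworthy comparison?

Most people would add replicates at an MOI of 0.01. However, a passaged isolate can lose there and still tie with a rescued virus at 0.001, probably through something carried in its stock. More replicates would only measure that gap more precisely.

Spend the wells on 0.001, 0.01 and 0.1, with three inserts per virus at each. Before blaming strain or stock for a lag confined to higher doses, test an independently prepared, sequence-matched stock alongside yours at 0.001 and the lagging dose. Take your benchmark from 0.001.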